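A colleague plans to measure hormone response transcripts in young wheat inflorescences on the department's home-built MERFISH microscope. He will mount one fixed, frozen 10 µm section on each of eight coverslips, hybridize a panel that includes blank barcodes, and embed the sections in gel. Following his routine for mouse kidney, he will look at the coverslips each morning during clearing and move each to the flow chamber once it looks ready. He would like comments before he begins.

Replace the morning inspection with a fixed clearing period, and image one pilot coverslip at the end of it even though the tissue can be seen. For kidney, looking ready means looking transparent. Wheat sections of this kind stay visible after days of clearing, and on the MERSCOPE they give good data in that condition. As written, the plan could leave all eight coverslips waiting in buffer.

The revised plan should run as follows.

1. Put spare sections on the coverslips, because transcript capture is uneven even among replicates.
2. Record DAPI-channel autofluorescence before hybridization. Bleach for 3–8 hours in 70% ethanol in the MERSCOPE manufacturer's photobleacher, then record it again without altering the settings.
3. Once the sections are hybridized and embedded, incubate them in clearing buffer with proteinase K at 47 °C for one day.
4. Transfer them to enzyme-free clearing buffer at 37 °C until the microscope is available, one to four days later.
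5. Review autofluorescence that day, and bleach for an extra 3 hours only if it has stayed high.
6. Stain with DAPI and PolyT, check that the nuclei show, and image.
7. Compare detections per gene barcode with detections per blank barcode. The blanks have no RNA target, so they indicate how often false detections occur.

Is this certain to work? He can rely on the fact that visible tissue does not in itself make these wheat sections unusable. That knowledge comes from the MERSCOPE, however, so on his own optics and fluidics the routine is something to try, with the pilot as its test. Nor will low background and well-stained nuclei promise a good section, since neither reports whether the RNA is intact.

He should prepare one coverslip first. If its expected genes rise far above the blanks, he should process the other seven on the same timetable and choose among their sections once the data are in.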